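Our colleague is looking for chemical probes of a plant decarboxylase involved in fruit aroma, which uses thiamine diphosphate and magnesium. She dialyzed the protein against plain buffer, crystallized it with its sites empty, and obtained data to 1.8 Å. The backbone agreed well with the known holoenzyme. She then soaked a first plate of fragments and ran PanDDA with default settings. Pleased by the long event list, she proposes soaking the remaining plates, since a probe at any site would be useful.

I would hold the remaining plates and grow holoenzyme crystals first. Thiamine diphosphate often orders the loops around it. In its absence they can differ from crystal to crystal, and PanDDA, which detects deviations from the mean map, may be listing mostly loop movements. Neither the resolution nor the backbone agreement excludes this.

She should check whether the events gather where the apo model has gaps, weak density or high B-factors. Unless that region proves reproducible, she should add magnesium and saturating thiamine diphosphate before setting drops, leaving out substrates and inhibitors. Occupancy is approximately L/(L + Kd) for free cofactor concentration L, and should exceed 95%. This applies even though any site would do, because probes for a widely shared cofactor pocket are unlikely to be selective.

Next she should confirm that the cofactor survives a mock soak, supplementing the soak if necessary. Support for this remedy is narrow, so she should test it on about 40 solvent-only crystals plus some fragment soaks, using a complete ground-state model. Quiet loops would justify continuing.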